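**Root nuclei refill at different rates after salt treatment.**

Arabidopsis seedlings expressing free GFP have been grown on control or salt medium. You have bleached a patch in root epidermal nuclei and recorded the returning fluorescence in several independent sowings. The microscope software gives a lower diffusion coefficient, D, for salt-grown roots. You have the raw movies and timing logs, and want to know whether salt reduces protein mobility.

Reporting a general slowdown could be wrong. A few percent of slow molecules bleach heavily and can drag down a single fitted D while the majority move as before. Treating the bleach as instantaneous also lowers D. Findings on such pools are mixed and may not carry over to plants, so test your roots.

**Diagnose it.** Simulate ∂cᵢ/∂t = Dᵢ∇²cᵢ − k(x,t)cᵢ inside a closed nuclear outline, from uniform concentrations, using the logged bleach duration and delay. Tune the bleaching rate k to the first post-bleach profile and normalise like the data. Fit each treatment with one component, including the tail. Average residuals across nuclei and examine the first frames.

**Resolve it.** Try two pools, starting near 50 and 1 µm²/s with 5% slow. Retain the second only where it eliminates a mismatch that recurs between sowings. Compare fast D and the pre-bleach slow fraction separately, resampling sowings for confidence intervals.

**Confirm it.** Cross-check with fluorescence correlation spectroscopy if available. A fitted slow pool does not prove binding, since photophysics or anomalous diffusion can look similar.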